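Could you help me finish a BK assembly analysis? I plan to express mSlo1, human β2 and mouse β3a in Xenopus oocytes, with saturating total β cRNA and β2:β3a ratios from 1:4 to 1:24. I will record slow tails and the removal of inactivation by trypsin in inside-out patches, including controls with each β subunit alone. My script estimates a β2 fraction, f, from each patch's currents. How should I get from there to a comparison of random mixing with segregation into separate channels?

Put f into the models as it stands, with no further scaling.

Trouble arises with this pair when composition is taken from the injected amounts. In oocytes, human β2 has about a sixfold advantage over mouse β3a per unit of cRNA, so those amounts need converting to effective fractions. Your f comes from channels already in the membrane and includes whatever bias occurred on the way there. Scaling it would count the advantage twice and overstate β2.

The rest is the ordinary analysis.

1. For each patch, plot the fraction of current that no longer inactivates against cumulative trypsin exposure, t. Normalize to the outward current after complete digestion.

2. Fit the single-subunit controls to obtain the digestion time constants τ2 and τ3. With four independently cleaved inactivation domains, any one of which can inactivate the channel, each control follows [1 − exp(−t/τ)]^4. Expect β2 to be digested about seven times more slowly.

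3. Hold those constants fixed, and define the probabilities that a domain has been cleaved as A = 1 − exp(−t/τ2) for β2 and B = 1 − exp(−t/τ3) for β3a.

4. For random mixing, predict the noninactivating fraction as [fA + (1 − f)B]^4. For segregation, predict it as fA^4 + (1 − f)B^4.

5. Fit both expressions to the same patches. If your script estimates f from the digestion curve itself, let it do so within each model, so that neither inherits a value that assumes the other is true.

6. Compare the residuals over the whole time course. Pay most attention to patches with substantial amounts of both subunits, because the predictions converge as f approaches zero or one.

Keep the injected ratios as labels for your oocyte groups, and run the comparison on the fractions from your patches.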